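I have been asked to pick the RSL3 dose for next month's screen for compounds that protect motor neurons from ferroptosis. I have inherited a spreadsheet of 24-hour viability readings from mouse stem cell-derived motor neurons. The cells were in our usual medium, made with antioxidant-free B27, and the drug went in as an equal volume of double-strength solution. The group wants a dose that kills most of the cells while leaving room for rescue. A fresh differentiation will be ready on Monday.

First I need a curve measured without β-mercaptoethanol (BME). Motor neuron recipes often include about 0.1 mM, and changing the B27 leaves it in place. I could easily dismiss it, since BME supplies cysteine and RSL3 inhibits GPX4 further downstream. But it can protect against RSL3 too, so a dose taken from this spreadsheet could be far too high, or leave the screen with no death to rescue.

I will read the full recipe for thiols and other antioxidants, then make both treatment medium and drug dilutions without BME. The wells need a thorough, gentle medium exchange, because our equal-volume addition would leave half the original concentration.

Labs disagree about this protection and its mechanism is unsettled, so I should measure it here. I will split Monday's cells into arms with and without BME, at the same density and with otherwise identical supplements, and check that vehicle-treated neurons tolerate the removal. Both arms get 24 hours of RSL3 in twofold steps from about 2 µM to below 1 nM.

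Each medium needs its own vehicle wells and cell-free blanks. Percent viability is 100 × (treated − blank) / (vehicle − blank). Protection is the EC50 with BME divided by the EC50 without it. If the BME arm never drops to half viability, I will put the top dose in the numerator and report a lower bound.

The screening dose will come from the BME-free curve, and the screen must use that same medium. Before recommending it, I want to see rescue by 1 µM ferrostatin-1 and oxidation of BODIPY-C11, using GFP-free cells because the signals overlap.

If the neurons cannot do without BME, their survival will not establish resistance. I could then test GPX4 dependence by maintaining knockout cells in ferrostatin-1 and withdrawing it. Erastin is no automatic substitute, since these neurons may lack its target. I would measure Slc7a11 expression first.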